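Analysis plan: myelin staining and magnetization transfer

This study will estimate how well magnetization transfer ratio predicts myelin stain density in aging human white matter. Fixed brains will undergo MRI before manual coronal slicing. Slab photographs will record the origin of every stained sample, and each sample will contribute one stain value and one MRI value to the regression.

Hand-cut faces generally match curved MRI surfaces, which in-plane warping cannot follow. After rigid, affine and in-plane registration of each photograph, we will therefore optimize in-plane and through-plane displacements jointly. Bounds will leave room beyond 6.5 mm, a depth shift that is sometimes reached. We will inspect gray-white contours bilaterally and at the midline, retaining one fit where these align. Otherwise, we will try separate hemisphere fits, a thinly supported remedy, then blend and reinspect. MRI values for the regression will be sampled on the accepted curved surface.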